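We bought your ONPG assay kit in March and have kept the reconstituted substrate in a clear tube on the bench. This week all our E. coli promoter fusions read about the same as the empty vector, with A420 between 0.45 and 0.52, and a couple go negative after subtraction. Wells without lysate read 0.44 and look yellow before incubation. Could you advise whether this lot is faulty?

The lot is probably fine, and the likeliest cause is that the substrate has broken down in storage. ONPG solution should be essentially colourless, but at room temperature in the light it gradually releases yellow o-nitrophenol, faster if microbes get in. Your no-lysate wells account for nearly all the signal, and the negative values are just scatter around that high blank.

Please discard the solution and make fresh ONPG at the kit's stated concentration, typically 4 mg/mL in phosphate buffer at pH 7. Store single-use aliquots at -20 °C, protected from light.

Before repeating the experiment, run buffer alone, buffer with fresh substrate, and a known LacZ-positive lysate, such as IPTG-induced MG1655. The substrate blank should read close to buffer, usually below 0.1, and the positive should turn yellow within minutes. If the blank yellows during incubation, replace the buffer, which may be contaminated. If previously unopened substrate is yellow as soon as it dissolves, send us the lot number, as that could be a product fault.

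Your fusions added very little colour above background, so they may also be weak or poorly lysed. If the positive control fails too, check the lysis step and use fresh reducing agent. If only the fusions stay low, use more lysate and incubate for a few hours alongside a matched blank.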